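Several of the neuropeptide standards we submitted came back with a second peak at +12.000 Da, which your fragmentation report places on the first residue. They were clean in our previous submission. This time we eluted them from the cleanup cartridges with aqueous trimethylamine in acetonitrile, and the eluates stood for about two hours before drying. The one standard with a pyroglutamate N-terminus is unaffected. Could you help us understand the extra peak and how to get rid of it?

The extra peak is almost certainly a formaldehyde adduct, with the trimethylamine as the likely source, since even a new bottle can carry formaldehyde. Formaldehyde condenses with a free N-terminal amine to give an imine that may cyclize, adding exactly one carbon, or 12.000 Da. Pyroglutamate has no free amine there, which explains your unaffected standard. Two hours at high pH would have given the reaction ample time.

Please prepare fresh standards from the untreated stocks, because the adduct may not reverse fully in acid. For C18 cartridges, return to your previous eluent or use 60% acetonitrile with 0.1% formic acid. If you need a basic eluent, as for cation exchange, use freshly prepared 5% ammonium hydroxide in aqueous acetonitrile. Collect into enough dilute formic acid to leave the eluate acidic, and dry it promptly.

If you must keep trimethylamine, add n-propylamine to the eluent at 7 to 9 mol% of the trimethylamine and wait 20 minutes at room temperature to trap the aldehyde. Try this on one standard first, and avoid it before amine-reactive labeling, since propylamine competes for the label.

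To confirm the source, leave one affected standard for two hours in the old eluent and another aliquot in the replacement, both without a cartridge, and send them with an untreated control. A peak only in the old eluent settles it. If both treated aliquots show it, suspect the shared solvents or tubes, and if neither does, test the cartridges.

Irreplaceable material can be repurified by HPLC if the peaks resolve. Avoid using the affected standards for quantification, since their unmodified concentration is now below the nominal value.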